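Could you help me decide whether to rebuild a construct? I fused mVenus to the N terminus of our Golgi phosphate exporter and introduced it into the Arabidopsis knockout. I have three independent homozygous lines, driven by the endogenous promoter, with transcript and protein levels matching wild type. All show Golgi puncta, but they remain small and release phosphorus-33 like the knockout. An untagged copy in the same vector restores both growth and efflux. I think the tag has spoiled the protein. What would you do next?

I would rebuild it. High efflux can misrepresent a working Golgi transporter when the protein is strongly overexpressed, probably because some spills into the plasma membrane and releases solute there. Your lines have wild-type expression, so that concern does not apply. You can read the result as failed complementation, and rescue by the untagged copy points to the tag. Here is how I would proceed.

1. Move mVenus to the C terminus with a flexible linker. If you have the capacity, make a version with a small epitope tag in parallel. Keep the promoter and vector, since you know that they support rescue.

2. Sequence the constructs, transform the knockout and recover at least two independent lines for each. Check expression against wild type as you did before.

3. Grow the new lines alongside wild type, the knockout, the untagged rescue and one of your current lines. Use seedlings of the same age on the same medium, with several independent pools per genotype, and record their growth.

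4. Load with tracer for about two hours, wash in cold medium, and transfer to medium containing unlabeled phosphate. Sample over time and count the tissue at the end.

5. Divide the counts released by the sum of released and tissue counts, allowing for any aliquots removed. This keeps differences in uptake between small and large seedlings from being mistaken for differences in release.

6. Accept a fusion if independent lines match wild type and the untagged rescue, then confirm its location with a Golgi marker. If it still behaves like the knockout, try placing the tag in a poorly conserved loop.

Your present data do not reveal how the N-terminal tag interferes, but you do not need to know that to replace it. Record that fusion as noncomplementing, and use the untagged lines for physiology in the meantime.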